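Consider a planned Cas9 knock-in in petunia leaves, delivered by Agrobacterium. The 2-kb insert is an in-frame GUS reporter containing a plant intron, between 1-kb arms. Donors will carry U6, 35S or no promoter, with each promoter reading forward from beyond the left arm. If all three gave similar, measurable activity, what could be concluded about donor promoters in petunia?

Model answer. Bacterial GUS expression need not concern us, since Agrobacterium cannot splice the intron.

The comparison looks broad, but both treatments share one geometry. Negatives that share an untested choice may all result from that choice. These would show only that neither promoter helps from the left end, reading forward, at this locus. Rejecting donor promoters altogether could leave the project with a basic donor and no stable lines.

In the related Nicotiana benthamiana, U6 can fail on the left yet give about fourfold more knock-in of a 2-kb insert when reading backward from the right. This unexplained, single-locus finding justifies a test in petunia without predicting its outcome. Add a donor with U6 reversed outside the right arm. Compare it with the left-end and promoterless donors under identical cutting conditions, at two days, in at least three independent experiments. Advance the best, and report each null with its position and orientation.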